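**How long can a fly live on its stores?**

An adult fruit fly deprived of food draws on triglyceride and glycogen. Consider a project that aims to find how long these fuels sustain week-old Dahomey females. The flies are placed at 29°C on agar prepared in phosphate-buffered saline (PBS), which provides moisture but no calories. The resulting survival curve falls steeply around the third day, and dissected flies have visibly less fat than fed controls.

It is tempting to equate death with exhaustion, but survival also depends on the medium. PBS can understate the life of the reserves by days, even while fat visibly dwindles.

A better medium is 2% agar retaining the buffer and minerals of the defined holidic diet. Each litre contains 3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃, 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Consult the original formulation to confirm these figures. Once the autoclaved agar cools to 60°C, add the first three as a sterile buffer and the rest from separate stocks.

Some females may then last about ten days. Record deaths twice daily and dissect for at least a week to capture the late fall in oenocyte lipid.

Because the evidence is slender, compare your strain on PBS, water agar and mineral agar with and without acetic acid, a minor energy source. Any claim of exhaustion requires triglyceride and glycogen measurements near death.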